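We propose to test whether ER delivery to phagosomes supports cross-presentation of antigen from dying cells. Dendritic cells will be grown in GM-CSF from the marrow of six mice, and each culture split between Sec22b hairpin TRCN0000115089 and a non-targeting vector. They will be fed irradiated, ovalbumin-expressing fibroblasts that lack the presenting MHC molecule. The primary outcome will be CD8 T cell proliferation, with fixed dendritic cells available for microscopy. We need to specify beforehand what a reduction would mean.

**Primary comparison.** We will compare proliferation between the paired cultures from each mouse.

**Anticipated confound.** In this cell system, the hairpin almost entirely removes peripheral staining for the storage endosome markers IRAP and syntaxin 6. TAP and LAMP are unaffected and will not serve as evidence of selectivity. IRAP deletion alone brings phagosome maturation forward and lowers cross-presentation despite normal calnexin and TAP recruitment. Its role after Sec22b knockdown remains undetermined.

**Imaging analysis.** Both arms will be co-stained for Sec22b with IRAP and for Sec22b with syntaxin 6. Confocal settings will be identical and unsaturated. For every mouse, we will plot each marker's peripheral intensity against residual Sec22b, with one point per cell.

**Interpretation.** Marked loss in depleted cells, which we expect, will flag the confound. If both markers persist in well-depleted cells, we will consider it unlikely. Any rescue with shRNA-resistant Sec22b will count towards specificity only, because it cannot separate the routes.

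**Reporting.** Reduced proliferation will be presented as an outcome of Sec22b knockdown. We will name ER delivery as the cause only if separate evidence links it to the defect.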